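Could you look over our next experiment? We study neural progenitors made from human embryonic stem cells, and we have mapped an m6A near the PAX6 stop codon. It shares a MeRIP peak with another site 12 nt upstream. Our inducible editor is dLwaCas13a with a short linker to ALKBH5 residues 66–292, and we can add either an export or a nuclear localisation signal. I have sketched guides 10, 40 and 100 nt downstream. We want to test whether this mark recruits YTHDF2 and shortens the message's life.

The usual design parks Cas13 beside the site so that ALKBH5 has single-stranded RNA to work on, but with your construct all three guides risk doing nothing. Even a 3-nt gap can abolish editing. The long reach reported for full-length ALKBH5 on dCas13b does not carry over to this short-linked catalytic domain. Here is what I would do.

First, redesign the guides to cover the methylated base, which matters more than anything below. With that base as 0, take the 28 nt from −14 to +13, confirm that they are unique, and make the spacer their reverse complement. Try −9 to +18 and −18 to +9 as well, because the ideal register is unknown. Keep your 10-nt guide as a likely negative. The cutoff has been defined at just one site, so it is worth checking on PAX6.

Second, choose the export signal. A nuclear editor may remove the mark without raising abundance, and the decay you care about is cytoplasmic.

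Third, induce for about 24 hours and run SELECT, the elongation and ligation qPCR assay. Subtract the Ct of an unmethylated PAX6 position from the target's Ct, then subtract the same difference in uninduced cells. That gives ΔΔCt, and relative product is 2^(−ΔΔCt). Product rises as methylation falls. Keep the best guide, and expect a good share of the mark to remain.

Fourth, assay the upstream site with its own probes, since it may not be spared. Your MeRIP peak merges both sites and could make a useful edit look slight.

Finally, measure decay and YTHDF2 RIP with the active editor, the inactive H204A fusion carrying the same guide, and a non-targeting control. A guide lying over the site could itself obstruct YTHDF2. Only the drop in input-normalised RIP signal beyond the H204A drop should be attributed to demethylation.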